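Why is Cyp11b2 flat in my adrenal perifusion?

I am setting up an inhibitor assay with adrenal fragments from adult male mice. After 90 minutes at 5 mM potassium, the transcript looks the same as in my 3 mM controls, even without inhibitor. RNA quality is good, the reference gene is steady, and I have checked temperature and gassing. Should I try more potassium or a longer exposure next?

Try female mice first. A flat result is what you would expect from male fragments under those conditions, while female tissue should give about a twofold rise. Both sexes raise aldosterone on a high-potassium diet, which makes this easy to miss. Keep your current stimulus and give potassium-deficient chow (below 0.02%) overnight. That feeding belongs to the working recipe, though it has not been shown to be essential. Support for the sex difference is still limited, so confirm it with inhibitor-free tissue from each sex, analyzed separately.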